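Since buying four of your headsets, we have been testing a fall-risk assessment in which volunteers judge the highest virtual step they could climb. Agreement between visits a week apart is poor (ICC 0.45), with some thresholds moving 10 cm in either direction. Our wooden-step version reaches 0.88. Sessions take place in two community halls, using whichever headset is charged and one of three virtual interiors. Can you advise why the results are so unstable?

The likeliest cause is floor calibration varying between headsets and halls, which shifts both the virtual step and apparent eye height. Your wooden-step result suggests the volunteers themselves are consistent.

- Check all four headsets in both halls by reading controller height on the floor and on a measured box. Reset the floor before every session, aiming for agreement within 1 to 2 cm.
- Interiors may differ in size cues or modelled floor level, so use just one. Even with matching floors, they might shift perceived eye level and so apparent step height. To check, have volunteers set a line to their apparent eye level in each.
- Sunlight or bare, shiny surroundings can disturb tracking. Use a marked, evenly lit spot.

If you have records, see whether the large changes coincide with switching headset, hall or interior. Then retest about 15 volunteers with those and footwear fixed, giving practice trials and logging virtual eye height. Until agreement improves, base fall-risk decisions on the wooden steps.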